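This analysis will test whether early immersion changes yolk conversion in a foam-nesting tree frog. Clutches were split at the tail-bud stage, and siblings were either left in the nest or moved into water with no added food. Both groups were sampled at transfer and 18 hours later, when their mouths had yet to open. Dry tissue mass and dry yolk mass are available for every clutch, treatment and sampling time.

Larvae that can feed may swallow microbes or debris even in apparently clean water, and their guts must then be inspected before growth is credited to yolk. Here, mouths remained closed through the final sample, so neither group could have ingested anything. We will therefore use the standard calculation without screening guts. For each clutch and treatment, efficiency will be dry tissue gained divided by dry yolk lost. We will report the mean within-clutch difference with its confidence interval and interpret it as the effect of immersion on yolk conversion.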